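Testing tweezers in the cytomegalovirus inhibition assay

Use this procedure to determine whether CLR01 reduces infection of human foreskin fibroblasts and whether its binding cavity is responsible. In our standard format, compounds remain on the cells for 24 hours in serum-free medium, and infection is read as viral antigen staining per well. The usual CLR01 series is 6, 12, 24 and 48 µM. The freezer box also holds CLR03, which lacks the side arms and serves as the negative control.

1. Begin with a viability plate of uninfected cells for each compound. Cover 6, 12, 16, 24, 32 and 48 µM at the assay's density, medium and duration. The inactive analogue can be the more toxic one: expect CLR01 to be tolerated throughout, but CLR03 to lose viability somewhere above 16.7 µM. Pair MTT with nuclear counts to distinguish reduced metabolism from missing cells.

2. Record two dose limits, one per compound, using 90% of vehicle viability as the cutoff. If no pilot is available, limit CLR03 to 16.7 µM. This default rests on sparse evidence, and doses around 25 to 30 µM are questionable without being proven harmful.

3. Pair the compounds only at concentrations within both limits, normally 6 and 12 µM. Copying the full series for CLR03 risks lowering antigen staining simply through cell loss. The CLR01-to-CLR03 signal ratio is approximately r/v, with r the fraction of vehicle signal remaining under CLR01 and v the fraction of cells remaining under CLR03. For example, r = 0.3 and v = 0.6 would make 70% inhibition look like 50%.

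4. Evaluate the remaining CLR01 doses against vehicle, with viability wells in the same run. CLR03 at 12 µM does not control for CLR01 at 48 µM. When inhibition is confined to unpaired doses, state that the requirement for the cavity has not been tested.

5. Inspect the control before accepting a plate. CLR03 should resemble vehicle in nuclei and staining. Repeat at a lower dose if both are down, because per-cell normalization cannot undo the altered behavior of stressed cells.

6. Do not add serum just to cushion the cells. At 20%, fetal calf serum abolishes the antiviral activity of CLR01.

7. Reestablish the limits whenever the cells, medium, exposure time or batch changes. If CLR03 passes across the whole series, pair all four doses.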